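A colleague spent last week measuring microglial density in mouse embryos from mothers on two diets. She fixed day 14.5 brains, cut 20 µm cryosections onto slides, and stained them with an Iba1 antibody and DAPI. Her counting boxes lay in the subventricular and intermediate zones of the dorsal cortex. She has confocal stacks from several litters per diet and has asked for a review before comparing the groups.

Her preparation suits the question. Cryosections become unreliable when the target is macrophages on the ventricular surface, which adhere to the lining with no tissue around them. Those cells detach during processing, and preserving them calls for thick vibratome slices covered again with agarose before staining. Her boxes, however, lie in the subventricular and intermediate zones. Every cell she counts is held within the wall, so she can use the stacks she has.

She should finish the analysis in the ordinary way.

1. Confirm that both groups are matched for developmental stage and position along the brain, because microglial distribution changes with both.
2. Code the files so that the person counting does not know the diet.
3. Exclude folded, torn or unevenly stained fields by the same criteria in each group.
4. Check the box boundaries against the DAPI channel with Iba1 hidden, so that the cells of interest do not influence placement.
5. Count Iba1-positive cell bodies containing a nucleus, following each through the stack so that it is scored once. Apply a consistent rule to cells crossing the edges or the top and bottom planes.
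6. Divide the total count for each embryo by the total volume sampled, which is the sum of each box's area multiplied by its analyzed depth.
7. Compare the diets using litter means, or a model that accounts for litter, since the diet was given to the mother.

Her report should describe the result as the density of Iba1-positive cells in those two zones, as the antibody also labels macrophages associated with vessels. There is no reason to collect new embryos or change the sectioning, and the comparison can go ahead.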